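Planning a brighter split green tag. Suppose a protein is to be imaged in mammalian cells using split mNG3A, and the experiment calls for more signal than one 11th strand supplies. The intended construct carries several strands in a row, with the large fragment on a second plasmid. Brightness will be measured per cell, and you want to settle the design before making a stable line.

Likely problem: Native repeats add length but little light. Four on histone H2B in HeLa cells exceed one by only about a third.

Fix: Start with redesigned strands. Remove Asp-Met-Met, residues 14–16, throughout the array. End each repeat with one or two aspartates, and try each ending with phenylalanine or tyrosine at position 12. Assemble these at your final copy number, run a native array of equal length alongside, and normalize to a co-expressed fluorophore. Look for aggregates where expression is highest. A good four-copy redesign yields slightly more than twice the signal of one copy.

If you prefer the native strand: Compare one and four copies on your own protein, holding the reference, plasmid ratio and total DNA constant. A gain above roughly twofold justifies keeping it for up to four repeats.

Decision: For a smaller gain or any longer array, make the stable line with the brightest redesign that surpasses the native array and does not aggregate.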